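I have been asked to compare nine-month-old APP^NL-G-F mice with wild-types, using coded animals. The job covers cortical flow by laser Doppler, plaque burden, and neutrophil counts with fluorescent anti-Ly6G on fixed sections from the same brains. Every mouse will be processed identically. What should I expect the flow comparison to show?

Observer bias is covered by the coding. Pairing a cell label with a functional measurement gives me more pause, since measuring tools can disturb living targets. Recording pipettes, for example, can hide neuronal connections, possibly by leaking solution that quietens synapses.

Injected anti-Ly6G, even at a non-depleting 0.1 mg/kg, can raise flow in amyloid mice but not wild-types, probably by reducing neutrophil stickiness. Labs report mixed outcomes, so people injecting it should check flow before and after. But that rescue needs living neutrophils in a circulation, and my antibody meets only fixed tissue.

I therefore expect lower flow in the model, with none of the deficit hidden by labelling. I will record, fix and stain as usual, and report the difference without adjustment.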